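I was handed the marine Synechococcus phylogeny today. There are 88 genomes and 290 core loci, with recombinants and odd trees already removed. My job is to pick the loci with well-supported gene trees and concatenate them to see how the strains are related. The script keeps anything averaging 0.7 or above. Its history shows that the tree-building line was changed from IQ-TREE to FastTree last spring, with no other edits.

So the cutoff still belongs to IQ-TREE. FastTree's SH-like supports come out far above SH-aLRT, and I could keep almost every locus when I would otherwise lose perhaps half. I'll restore IQ-TREE using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, take each tree's mean internal support with zeros counted, and divide by 100 before applying 0.7. The gap may differ for my genomes, so I'll compare both pass rates. Going back to FastTree would mean finding and checking a new cutoff that reproduces IQ-TREE's choices.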